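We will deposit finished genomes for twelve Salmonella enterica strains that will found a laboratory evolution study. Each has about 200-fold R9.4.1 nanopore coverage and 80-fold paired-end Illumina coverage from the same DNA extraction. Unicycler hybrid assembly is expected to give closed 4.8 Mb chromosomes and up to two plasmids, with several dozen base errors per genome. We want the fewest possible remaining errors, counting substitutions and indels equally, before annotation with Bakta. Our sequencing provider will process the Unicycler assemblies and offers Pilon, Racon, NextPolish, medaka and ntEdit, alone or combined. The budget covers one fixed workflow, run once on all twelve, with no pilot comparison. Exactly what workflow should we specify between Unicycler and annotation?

Unicycler builds its contigs from Illumina reads and bridges them with nanopore reads, so unique sequence should already be nearly perfect. I expect many of the remaining errors to sit in rRNA operons and insertion sequences, where assembly can blur differences between copies. Short reads map ambiguously there, so Pilon or NextPolish alone would probably leave many untouched, and ntEdit's k-mers carry even less positional information.

Long reads can anchor each copy in its flanks. I prefer medaka to Racon for this because it models the systematic errors of the pore and basecaller. Running Racon first would mostly add noise to an already accurate draft.

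But medaka also rewrites sequence that was correct. With R9.4.1 data, it can introduce homopolymer indels and miscalls at Salmonella's methylated sites, which even 200-fold coverage won't average away. The error count could actually rise at that stage. Does that rule it out? Most of the new errors should fall in unique sequence, simply because most of the genome is unique, and there 80-fold Illumina coverage can repair them. That trade looks favourable, provided the short reads come last.

For that final step, Pilon would be reasonable, but I favour NextPolish, which targets small errors through successive correction stages with remapping. Further polishers would have little left to fix and more opportunities to damage repeats. The shared extraction makes genuine differences between the read sets unlikely, and Salmonella's moderate GC content should limit coverage gaps from library amplification.

I would specify one round of medaka, then two rounds of NextPolish using only the trimmed, paired Illumina reads, then Bakta. My two precautions are to match the medaka model to the basecaller and to polish each chromosome together with its plasmids, so reads aren't forced onto the wrong replicon. I am confident about the order, and moderately confident that this leaves the fewest errors among the available workflows.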